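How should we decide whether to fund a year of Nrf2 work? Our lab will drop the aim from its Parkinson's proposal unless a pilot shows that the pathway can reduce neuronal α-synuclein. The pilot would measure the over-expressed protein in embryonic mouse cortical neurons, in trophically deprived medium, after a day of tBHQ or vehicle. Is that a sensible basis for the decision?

No, it could cancel a sound aim. Even when trichostatin A lifts these neurons' repression of Nrf2, 10 µM tBHQ doesn't measurably reduce α-synuclein, whereas CDDO-TFEA does. Pilot trichostatin A (1 µM, 8 hours) followed by CDDO-TFEA (250 nM, 24 hours) in astrocyte-free cultures, against each drug alone and Nrf2 knockouts. Confirm de-repression through Nrf2 mRNA, and track Hmox1, Nqo1, Jun and survival beside the protein. Human or dopaminergic neurons would need their own test. Retain the aim if α-synuclein falls through Nrf2 without harming the cells.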